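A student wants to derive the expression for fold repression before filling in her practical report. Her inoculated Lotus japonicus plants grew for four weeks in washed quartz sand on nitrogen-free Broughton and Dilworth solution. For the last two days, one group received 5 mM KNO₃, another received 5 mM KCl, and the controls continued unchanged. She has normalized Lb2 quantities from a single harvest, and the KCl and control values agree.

Establish first what the controls were fed, because that sets the numerator. Let E be expression without nitrate and T be expression after treatment. If background nitrate removes a fraction f, the controls read C = E(1 − f), giving C/T = (E/T)(1 − f).

This understates repression when controls receive nitrate, since even 0.5 mM can roughly halve Lb2 transcripts. Her controls grew on nitrogen-free solution, so f = 0 and C = E. The ordinary ratio is correct, and she should report C/T with its uncertainty across biological replicates.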